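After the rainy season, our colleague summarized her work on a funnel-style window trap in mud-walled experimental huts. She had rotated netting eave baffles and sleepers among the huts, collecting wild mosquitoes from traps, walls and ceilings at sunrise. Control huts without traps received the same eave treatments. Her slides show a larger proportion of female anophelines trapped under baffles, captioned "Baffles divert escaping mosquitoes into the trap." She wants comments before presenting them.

Presented as it stands, the caption could announce extra captures that never happened. With T mosquitoes in the trap and R in the room, T/(T+R) can go up by about 20 points while T stays put or declines. All it takes is a steeper decline in R, which netting could cause by making the hut harder to enter. Neither rotation nor a small P value distinguishes this from diversion.

The most useful change is a new first slide showing T, R and T+R per hut-night under each eave treatment. Anophelines and culicines need separate rows because they may respond differently.

Next, she should model each count with terms for eave treatment, hut, sleeper and date, and report baffled-to-open ratios with confidence intervals. Any claim of better capture rests on the ratio for T.

She can then account for the proportion, using the identity that its pooled odds ratio equals the trap ratio divided by the room ratio. A trap ratio near one leaves the room responsible for nearly all the change.

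The caption comes last. If T increased and the total was maintained or grew, it can call diversion plausible. If T was similar or lower and R dropped, it should read, "The share rose because fewer mosquitoes were found in the room, with no demonstrated increase in capture." A lower total despite obstructed exits would point to restricted entry, but only as a possibility, because nobody counted arrivals.

Percentages relative to her controls need the same inspection, since baffling those huts changes the denominator. For expected field performance, she should use the treatment most like local homes and state that escapees are excluded.

Support for this caution is limited and imprecise, and other groups report mixed results. Real diversion remains possible, so she should check each mosquito group before assuming that the pattern holds at her site.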